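Does a control that looks healthy count as normal? A fungus engineered so that a drug shuts down one gene may grow well without the drug, yet already be impaired, possibly because the gene's natural regulation is gone. Comparing cultures with and without drug then captures only the remaining loss of function.

Setting up an experiment can thus spend part of the effect before measurement begins.

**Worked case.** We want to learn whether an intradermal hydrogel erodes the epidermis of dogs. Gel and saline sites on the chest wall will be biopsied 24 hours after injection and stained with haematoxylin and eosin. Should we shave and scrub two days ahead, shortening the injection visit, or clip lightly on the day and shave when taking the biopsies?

The first schedule modifies the baseline in advance, and a baseline already shifted toward the outcome conceals further movement. Rested skin resembles the well-growing fungus, and the gel resembles the drug. If the saline sites have already lost epidermis, we would underestimate erosion by the gel.

The second schedule is the better bet. Horse skin that has been shaved and scrubbed can remain microscopically ulcerated and inflamed for days despite a sound appearance. For dogs, this is grounds for checking, and delayed shaving is a reasoned but untested precaution. Clip every injection site alike, shave immediately before sampling, and add both untouched and prepared, uninjected biopsies. Read them blind. A match between gel and saline supports epidermal tolerance only if the control epidermis proves intact.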